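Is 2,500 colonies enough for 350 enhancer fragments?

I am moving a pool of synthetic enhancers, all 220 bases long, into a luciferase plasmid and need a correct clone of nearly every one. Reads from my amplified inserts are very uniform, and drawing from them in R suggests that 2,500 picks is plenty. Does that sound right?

Treat that as a best case. Cloning can badly skew uniform inserts, and extra picks rarely rescue depleted designs. Provisionally allow for losing half, although evidence is limited and some pools stay even.

Scrape far more than 2,500 colonies and sequence their plasmids, saving sister plates for picking. Choose your pick count N by averaging 1 − (1 − u·p·q)^N over all designs. Here p is frequency in the scrape (zero if unseen), while u and q are pilot clones' usable and error-free fractions. If recovery plateaus too low, resynthesize the missing enhancers separately.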